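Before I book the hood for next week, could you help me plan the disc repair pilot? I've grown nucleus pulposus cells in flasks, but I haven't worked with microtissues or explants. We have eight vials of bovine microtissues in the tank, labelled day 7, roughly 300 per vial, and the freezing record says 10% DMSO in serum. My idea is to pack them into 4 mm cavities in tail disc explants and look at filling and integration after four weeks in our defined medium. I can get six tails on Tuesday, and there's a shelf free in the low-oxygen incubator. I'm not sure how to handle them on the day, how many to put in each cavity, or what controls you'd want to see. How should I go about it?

Thaw one vial this week to check size, viability and fusion, because you probably have too few for 4 mm cavities. At 300 µm diameter, a cavity 4 mm deep takes roughly 2,000 microtissues, nearly your whole stock. I'd use cavities 2 mm wide and deep, needing about one vial each at that size.

Thaw the rest on Monday at 37 °C. Wash each vial in 10 mL of warm, DMSO-free medium with 90% serum, then give five minutes each in 50% and 10% serum. Going straight into defined medium can kill the surface cells of cartilage microtissues, possibly through the sudden protein drop, leaving matrix-poor seams. Disc cells may differ, so try this wash on the test vial and check for a dead rim by confocal. Recover them in non-adherent microwells for 24 to 48 hours, then rinse into defined medium.

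On Tuesday, disinfect and skin the tails, isolate discs aseptically, and punch to a marked depth. Load with BSA-rinsed wide-bore tips, let the microtissues settle, and retain them with mesh or a thin fibrin cap. Confine the explants, since free nucleus pulposus swells and closes cavities. Culture at 5% oxygen, feeding two or three times weekly.

Give each tail one filled, one empty and one intact disc, capping empty cavities identically. Use the remaining vial in agarose wells to show fusion without host tissue, and fix spare punched discs on day zero.

At four weeks, assess viability, percentage fill and interface continuity with live/dead, Safranin O and picrosirius red staining. Labelling microtissues beforehand with CM-DiI helps distinguish graft from host.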